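An exercise physiologist would naturally assume that fluid drunk and not passed as urine has been retained. Yet concentrated milk drinks can be poorly absorbed, and water leaves in the stool. The calculation credits that water to the body, flattering the stronger drink.

A plant biotechnologist may similarly follow the conversion of one sugar chain into another by the loss of a probe's binding. But certain unwanted chains also fail to bind, and get counted as product. Both workers name a total after just one of its contributors.

**Exercise**

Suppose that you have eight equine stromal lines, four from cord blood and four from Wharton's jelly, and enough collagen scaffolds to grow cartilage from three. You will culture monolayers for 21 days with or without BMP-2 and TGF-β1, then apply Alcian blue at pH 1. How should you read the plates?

**Solution**

Overall blueness is another total with two sources. Deposited matrix corresponds to retained water or the wanted chain, while stain inside cells corresponds to stool water or side products. Lines that build little cartilage can look as blue as good ones through intracellular stain, and would waste your scaffolds.

Establish location first, and count only matrix. Image coded wells at 10× and 20×, using phase contrast to outline the cells. Blue that follows cell bodies and leaves clear gaps earns nothing. Choose among lines whose blue reaches between and beyond cells, reproducibly exceeding uninduced wells, and confirm them after 28 days in 3D.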